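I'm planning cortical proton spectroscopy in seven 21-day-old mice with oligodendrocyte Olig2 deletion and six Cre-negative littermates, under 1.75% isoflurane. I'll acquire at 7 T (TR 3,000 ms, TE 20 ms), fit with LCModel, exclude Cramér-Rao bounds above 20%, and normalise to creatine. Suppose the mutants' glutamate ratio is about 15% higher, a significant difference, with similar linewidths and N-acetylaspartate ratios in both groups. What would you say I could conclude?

If the inference of raised glutamate proved wrong despite good spectra, the first step to revisit would be division by creatine. Oligodendrocytes contribute to creatine synthesis, so Olig2 deletion could lower the denominator without affecting linewidths or fitting bounds. A fall of about 13% would produce the whole result.

That fall, however, would also raise the N-acetylaspartate ratio by about 15%, and this did not happen. Concealing it would require N-acetylaspartate and creatine to decline almost equally while glutamate held steady. This is possible, but neuronal impairment sufficient to lower N-acetylaspartate would tend to lower glutamate too. The unchanged ratio makes creatine an unlikely main explanation.

The fit is another candidate, since glutamine and macromolecules overlap glutamate at this echo time. At 7 T with matched linewidths, glutamate is usually well determined, and a genotype-specific error of 15% is unlikely. Its bounds should also lie well below 20%, so the exclusion rule should remove few, if any, glutamate measurements.

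The supported conclusion is that cortical glutamate relative to creatine is about 15% higher in these 21-day-old mutants under isoflurane, most likely because tissue glutamate itself is higher. Water referencing could corroborate the absolute change. The measurement represents the total, largely intracellular pool, so it does not by itself establish increased synaptic release or extracellular glutamate.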